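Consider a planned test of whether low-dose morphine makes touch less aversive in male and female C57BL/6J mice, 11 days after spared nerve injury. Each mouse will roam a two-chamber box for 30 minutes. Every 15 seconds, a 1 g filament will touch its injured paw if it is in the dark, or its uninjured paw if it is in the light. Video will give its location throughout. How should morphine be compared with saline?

Begin by finding out whether the saline animals of each sex move toward the light. The reason follows from how the signal arises. Mice prefer darkness, the procedure attaches a cost to it, and an analgesic should lessen the resulting departure. With no departure, there is nothing measurable to lessen. Under these conditions males rise by roughly 15 percentage points, while females can show no detectable rise. An effect visible in only half the animals would be about halved by averaging.

A session total discards the trend, so plot each mouse's percent time in light in six five-minute bins, by sex, and inspect the starting values. Define shift = last bin − first bin. A sex passes when the confidence interval for its mean saline shift lies above zero. Its drug effect is then mean morphine shift − mean saline shift, with a confidence interval. This is a workable measure, though not a proven improvement for measuring aversion. Set group sizes from pilot variability, since small groups can miss even a halved shift. To compare sexes, test sex by bin in a repeated-measures mixed model, as shifts alone can miss a difference.

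Why the sexes differ is unsettled. One untested idea is that the filament is too mild to outweigh the females' liking for darkness. Alternatively, early exploration might mask female avoidance, and the male rise might be habituation. The first check is the same either way, and cannot choose among these explanations.

To claim avoidance, show that stimulated mice shift clearly further than unstimulated injured mice of the same sex, then measure against those controls thereafter. Failing that, first try 4 g every 10 seconds, after two five-minute training confinements per chamber. This works in females with inflammatory pain, but is unproven after nerve injury and may hurt the healthy paw.

Pool only if both sexes avoid relative to controls and have similar starting values, shifts and drug responses. Otherwise, estimate morphine's effect separately in each passing sex, and present a failing sex's data as inconclusive.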